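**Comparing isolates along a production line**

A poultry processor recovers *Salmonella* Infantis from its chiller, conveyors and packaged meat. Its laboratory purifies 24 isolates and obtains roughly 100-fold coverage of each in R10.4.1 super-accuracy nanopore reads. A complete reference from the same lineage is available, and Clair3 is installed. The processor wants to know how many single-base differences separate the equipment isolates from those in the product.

Begin by mapping to the reference, but draw candidate SNPs from two callers. Clair3 sometimes misclassifies a genuine SNP as heterozygous, whereupon `--haploid_precise` silently removes it. If every carrier is affected, no re-examination of the reported positions can reveal the loss. Admitting all heterozygous calls introduces more errors than it corrects.

1. Run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, and run PACU independently.
2. Filter each output near 0.8 allele frequency, setting quality thresholds from its score distribution.
3. Combine all candidate positions and count bases there in every isolate. Assign N without a clear majority on both strands.
4. Examine conflicts with Clair3's haploid option off, reinstating calls only when PACU and the counts agree.
5. Retain uniquely mapped repeats of normal depth, since blanket masking wastes SNPs that long reads resolve.

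The evidence for this loss is limited to a few Enterobacterales and one Clair3 version. Mapping also does not always outperform assembly, so validate both against Illumina data for your organism and confirm marginal clusters with polished assemblies.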